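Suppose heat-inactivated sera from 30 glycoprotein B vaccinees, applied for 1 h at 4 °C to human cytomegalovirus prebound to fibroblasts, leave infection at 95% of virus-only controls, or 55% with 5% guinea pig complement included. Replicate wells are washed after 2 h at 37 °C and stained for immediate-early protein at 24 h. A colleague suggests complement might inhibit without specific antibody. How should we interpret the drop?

Your colleague's mechanism is possible, since animal serum can harm virions or cells, and a virus-only control doesn't separate that from an antibody effect. To explain the whole drop from 95% to 55%, though, complement would have to remove about 42% of the remaining infection without specific antibody. That is a lot for 5% guinea pig complement, a customary supplement in cytomegalovirus neutralisation assays that ordinarily has little effect alone. An unusually inhibitory lot could do it, but a small contribution is more likely.

The antibody explanation fits well. Antibodies to glycoprotein B can bind without blocking fusion, then inhibit entry by recruiting complement. Heat inactivation removes that route, and adding complement restores it.

I would read the drop as most likely complement-dependent antibody inhibition of attached virus, about 45% relative to virus alone, with little inhibition by antibody on its own. Before assigning that entire figure to vaccination, run pre-vaccination or seronegative serum with the same complement lot, plus complement alone. I expect both to stay near the virus-only level, and the serum control gives you the proper baseline if they don't.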